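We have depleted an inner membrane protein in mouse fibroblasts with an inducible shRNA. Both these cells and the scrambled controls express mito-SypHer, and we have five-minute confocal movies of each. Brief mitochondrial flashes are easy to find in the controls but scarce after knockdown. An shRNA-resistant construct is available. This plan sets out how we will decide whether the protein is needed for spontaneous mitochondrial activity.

**Rationale.** A flash is the pH response to a transient depolarization. Knockdown could remove that response while depolarizations continue, so the existing movies cannot settle the question.

**Acquisition.** We will load 20 nM TMRM and record it (561 nm) concurrently with SypHer (488 nm), at least once per second, at 37°C. We will seek 60–200 depolarizations per condition across at least three experiments.

**Scoring.** Events will be identified in TMRM alone, as abrupt, reversible losses exceeding baseline noise. Each synchronous, in-focus region counts once. An event is coupled if SypHer rises above noise there within one frame of onset.

**Endpoints.** For each cell we will report depolarizations per minute and coupling, defined as coupled events divided by all depolarizations. Eventless cells have zero frequency and undefined coupling. Reduced frequency will implicate initiation, and reduced coupling the pH response.

**Validation.** Because findings differ between laboratories, we will verify that control coupling is around 90% or higher. We will also check cell health and both signals' range in each line, then remeasure both endpoints after rescue.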